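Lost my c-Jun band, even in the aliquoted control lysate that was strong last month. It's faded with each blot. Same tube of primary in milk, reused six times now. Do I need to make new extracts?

Probably not. A band that fades with each reuse, even in an aliquoted control, points to the primary. Every blot removes some antibody, and what remains deteriorates as the milk spoils.

Discard that tube and make a fresh dilution from stock in the datasheet's recommended buffer, typically 1:1,000 overnight at 4°C. You can test it without running another gel: wash your latest membrane in TBST, confirm with Ponceau that there is protein around 40 to 45 kDa if you can still see lanes over the block, then reblock and reprobe. If the band returns, your extracts are fine.

If it doesn't, run an unthawed control aliquot and check these in order:

1. The secondary or ECL may have weakened. A normal loading control detected with the same secondary and substrate largely clears both. Otherwise, replace them, and make sure no azide has reached the HRP secondary.

2. The primary stock may have deteriorated, particularly after repeated thawing or time on the bench. Borrow a working c-Jun antibody and compare the two on duplicate lanes.

3. The lysate may have degraded, although that is unlikely within a month at -80°C. Compare it with cells freshly lysed in hot SDS sample buffer. Serum-starved cells given serum or PMA for one to two hours make a good positive control. Remake your extracts only if the fresh lysate works and the stored ones fail.

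To reuse primary in future, keep it at 4°C in TBST with 5% BSA and 0.02% sodium azide, provided the antibody performs well in BSA. Mark each use on the tube and retire it after about three, or when the control starts to weaken. Use a fresh dilution for anything you plan to quantify.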